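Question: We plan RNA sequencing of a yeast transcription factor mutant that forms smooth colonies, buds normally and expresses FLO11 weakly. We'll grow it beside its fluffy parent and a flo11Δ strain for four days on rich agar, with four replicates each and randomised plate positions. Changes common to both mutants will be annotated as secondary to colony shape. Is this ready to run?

Best answer: Look at how much that annotation asks of a single knockout. Functions often depend on the same component, so taking it away to stop one can stop others, and the first then seems more important than it is. For instance, mutations that keep HIV's integrase from gripping RNA also keep it from gripping the host protein INI1. Malformed particles therefore can't tell you which contact mattered.

In your case, the knockout removes colony structure and probably a feedback signal too. It can repress the upstream regulators TEC1 and MGA1 and change well over a hundred genes more than twofold, whereas an equally smooth colony can show only about ten changes that large. Since your mutant is also low in FLO11, the overlap may be large, and you would wrongly file it under shape.

Add a smooth control that still expresses FLO11 before you start. Try cis3Δ, in two independent isolates, and confirm its appearance and FLO11 level, since backgrounds may differ. Compare the sizes of the strongest changes, because genome-wide correlations can look alike for both controls. Reserve your annotation for changes of similar size in all three smooth strains.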